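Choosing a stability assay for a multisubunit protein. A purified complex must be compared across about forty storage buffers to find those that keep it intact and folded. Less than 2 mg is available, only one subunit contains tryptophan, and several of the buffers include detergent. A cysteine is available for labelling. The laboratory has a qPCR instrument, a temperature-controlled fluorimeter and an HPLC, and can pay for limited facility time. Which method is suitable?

Size-exclusion chromatography on the HPLC is the best choice, because it shows dissociation and aggregation, tolerates most detergents and needs no label.

Dilute 25 µg into each buffer at about 0.5 mg/mL, hold for 48 hours at 30 °C, spin and inject 10 µg into one common mobile phase. Rank by intact peak area at 220 or 280 nm against an unstressed control, with detergent blanks. This uses 1 mg, leaving enough to check the best five by activity or circular dichroism after real storage, including freezing and thawing.

Thermal melts are faster but can miss subunit loss. SYPRO Orange suffers in detergent, and tryptophan nanoDSF mainly reports one subunit. The thiol dye CPM suits many detergents but needs a buried cysteine and thiol-free buffers. If the complex dissociates on the column, spend the facility time on analytical ultracentrifugation of a shortlist.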